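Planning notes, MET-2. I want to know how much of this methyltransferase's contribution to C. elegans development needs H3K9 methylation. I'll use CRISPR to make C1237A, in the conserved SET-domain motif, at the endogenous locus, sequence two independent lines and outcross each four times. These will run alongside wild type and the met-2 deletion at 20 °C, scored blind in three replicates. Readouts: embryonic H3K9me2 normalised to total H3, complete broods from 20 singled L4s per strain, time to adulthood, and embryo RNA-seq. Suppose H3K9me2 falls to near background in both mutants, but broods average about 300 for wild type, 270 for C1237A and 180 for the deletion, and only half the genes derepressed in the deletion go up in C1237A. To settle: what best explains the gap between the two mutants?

C1237A alters a conserved SET-domain residue, so it could destabilise MET-2 or weaken cofactor binding as well as stop catalysis. Poor SAM binding would just be another way of losing methylation. Lost protein or lost partners would push the point mutant towards the deletion, narrowing the gap. Neither explains why C1237A is the healthier strain while H3K9me2 is near background in both. Two outcrossed lines also make a stray background mutation unlikely.

The best explanation is that MET-2 has a noncatalytic function which C1237A retains, plausibly as a scaffold for other repressive factors on chromatin. The deletion costs about 120 progeny and C1237A about 30, so roughly three quarters of MET-2's contribution to brood size survives loss of H3K9me2. Likewise, about half the genes derepressed in the deletion stay repressed with the inactive protein present, while the other half are the candidates for needing methylation.

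Any destabilisation would mean that I am underestimating the noncatalytic share, so the interpretation holds. I will run the comparison as planned.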